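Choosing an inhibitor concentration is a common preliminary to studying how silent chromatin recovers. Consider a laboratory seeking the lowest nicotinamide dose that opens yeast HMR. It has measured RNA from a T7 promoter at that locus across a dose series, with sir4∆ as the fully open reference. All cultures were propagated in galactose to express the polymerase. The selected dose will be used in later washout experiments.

The dose series should be repeated with brief polymerase exposure. During prolonged induction, even untreated chromatin leaks, reducing roughly hundredfold protection to a few-fold and making partial opening hard to distinguish from complete opening.

Treat cells in 2% raffinose, then add galactose to 2%. Sample before induction and at intervals from 30 minutes to eight hours. At each dose, divide normalized sir4∆ RNA by normalized SIR+ RNA. Compare at about two hours, after verifying strong reference transcription and nearly silent untreated cells. Select the lowest dose whose ratio approaches one.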